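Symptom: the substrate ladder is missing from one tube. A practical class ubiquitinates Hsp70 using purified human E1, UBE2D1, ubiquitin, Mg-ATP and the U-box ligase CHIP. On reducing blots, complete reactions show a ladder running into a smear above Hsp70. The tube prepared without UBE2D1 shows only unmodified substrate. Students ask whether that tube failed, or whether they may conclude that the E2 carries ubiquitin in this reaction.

The usual first move is to compare the lanes and credit the E2 with transfer, and that is sound here. Caution is needed with truncated HECT ligases, which have their own catalytic cysteine and may make chains alongside an E2 that cannot be charged. Those assays need a dead E2 and a charging test. CHIP is a U-box ligase, however, and like a RING it relies entirely on E2 chemistry, here from a well-established partner. Check that Hsp70 loading is comparable, accept the tube as a successful negative control, and report E2-mediated ubiquitination.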